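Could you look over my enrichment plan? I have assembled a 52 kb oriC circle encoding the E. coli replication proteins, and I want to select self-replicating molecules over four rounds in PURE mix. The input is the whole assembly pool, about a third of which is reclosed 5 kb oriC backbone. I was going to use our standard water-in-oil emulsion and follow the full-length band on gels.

Keep the emulsion. Bulk propagation with dextran is worth trying when clean large circles would only generate small competitors during incubation. Your pool already contains the short backbone, so preventing new deletions would leave it free to exploit shared proteins.

Load about 0.1 circles per droplet, counting both sizes, so that backbones rarely share a compartment with a protein producer. Confirm that single full-length copies amplify at your droplet volume. Then incubate, recover the DNA, quantify both species, and re-encapsulate at the same occupancy each round. Sequence the enriched product.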